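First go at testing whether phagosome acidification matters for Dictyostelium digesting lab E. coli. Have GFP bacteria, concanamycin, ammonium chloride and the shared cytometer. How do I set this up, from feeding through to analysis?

Use a pulse-chase, adding the drugs after feeding so that they can't alter uptake. Acid quenches GFP reversibly, so neutralise samples before reading, or brighter drug-treated cells could be mistaken for slower digestion.

1. Wash log-phase amoebae into Sorensen buffer at 2 million per ml, and shake at 22 °C.
2. Feed about 50 washed bacteria per cell for 15 minutes. Include unfed cells and cells fed on ice for background.
3. Wash three times in cold buffer, spinning at 300 g for 3 minutes.
4. Split into DMSO, concanamycin and ammonium chloride. Pilot 0.1, 1 and 5 µM concanamycin and 20 to 40 mM ammonium chloride, checking LysoTracker and viability. Chase everything near pH 7.4, since ammonium chloride works poorly at pH 6.
5. Sample onto ice at 0, 15, 30, 60 and 120 minutes. Read promptly in buffer with 40 mM ammonium chloride at pH 7.5 to 8.
6. Gate single amoebae by scatter and collect 10,000. Subtract background from median GFP, normalise to time zero and compare decay across three separate days.

Slower loss with both drugs supports a role for acidification. If most signal has gone by time zero, shorten the pulse. Confirm with an anti-GFP blot for degradation, or plate gently lysed amoebae for colonies if you also want to measure killing.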